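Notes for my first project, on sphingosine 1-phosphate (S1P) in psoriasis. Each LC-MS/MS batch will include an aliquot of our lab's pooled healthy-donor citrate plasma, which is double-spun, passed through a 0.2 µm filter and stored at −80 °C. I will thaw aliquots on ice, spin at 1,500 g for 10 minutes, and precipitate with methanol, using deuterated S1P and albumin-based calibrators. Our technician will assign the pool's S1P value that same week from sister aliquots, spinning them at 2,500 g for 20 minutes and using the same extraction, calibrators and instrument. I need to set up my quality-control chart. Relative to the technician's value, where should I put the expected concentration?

We have the same pool, extraction, calibrators and instrument on both sides, so let's start with the spin. The technician's is harder and longer, a little over three times ours in force multiplied by time. That matters only if it pellets something carrying S1P that ours leaves suspended.

In ordinary plasma we would worry about residual platelets and red cells, which contain S1P and would release it into methanol. But this pool was double-spun and passed through a 0.2 µm filter before freezing, so those cells are already gone. Anything they released beforehand is shared equally among the aliquots.

What can still sediment? Most plasma S1P travels on HDL, bound to apolipoprotein M, or on albumin, and neither carrier pellets at 2,500 g. Vesicles small enough to pass the filter also need much greater forces to sediment appreciably. Thawing on ice can leave some cryoprecipitate, which the two spins might clear differently, but that is mainly fibrinogen and associated proteins and should hold very little of the S1P.

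We can then look at the remaining handling. Citrate dilution is identical in sister aliquots, and a few days at −80 °C should change nothing measurable. Any mismatch between albumin calibrators and plasma affects both measurements alike, while the deuterated standard corrects for most differences in recovery between two pairs of hands.

We are left with no credible reason for a systematic offset, and the risk from the different spins is negligible. We put the expected concentration at the technician's value and set the limits from between-batch scatter as usual.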